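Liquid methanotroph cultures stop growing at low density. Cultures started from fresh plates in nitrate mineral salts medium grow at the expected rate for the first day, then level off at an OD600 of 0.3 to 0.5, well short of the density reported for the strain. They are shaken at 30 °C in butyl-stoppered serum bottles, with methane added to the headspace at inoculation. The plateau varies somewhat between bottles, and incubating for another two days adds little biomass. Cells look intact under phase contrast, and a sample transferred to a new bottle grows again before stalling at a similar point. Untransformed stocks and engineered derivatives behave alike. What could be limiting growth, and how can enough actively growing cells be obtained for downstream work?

The cultures are most likely running out of oxygen. Methanotrophs use roughly 1.5 moles of oxygen per mole of methane, so the air in a sealed bottle is exhausted while methane remains. This explains the regrowth in a new bottle, and differences in fill volume or gassing would explain the variable plateau.

To check, flush one stalled bottle with sterile air and restore the methane, give a second methane only, and leave a third untouched. Renewed growth overnight in the first alone points to oxygen, while growth in both gassed bottles points to methane.

For more cells, fill bottles to only 10 to 20% of their volume, use about 20% methane in air, shake at 200 rpm and replace the headspace once or twice daily. Vent while flushing, since injecting gas alone builds pressure, and keep the mixture away from ignition sources.

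If fresh gas does not help, check the pH and restore it to the strain's optimum, usually near 6.8, with more buffer. Then try fresh trace elements, making sure the medium contains iron and about 5 to 10 µM copper.

For immediate needs, pool several bottles harvested at an OD600 of about 0.2 to 0.3, while they are still growing. Cells left at the plateau are poorer material for electroporation or expression measurements.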